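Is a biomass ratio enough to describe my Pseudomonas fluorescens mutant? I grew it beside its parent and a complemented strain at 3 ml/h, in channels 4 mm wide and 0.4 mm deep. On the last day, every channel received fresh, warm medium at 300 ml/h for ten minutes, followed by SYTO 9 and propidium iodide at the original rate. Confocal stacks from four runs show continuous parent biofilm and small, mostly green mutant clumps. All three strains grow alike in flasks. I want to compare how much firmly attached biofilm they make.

Yes, calculate the ratio from the stacks you have, and report it with the viability data.

Small clumps are misleading when a channel has only ever seen gentle flow. Unattached cells then linger, take up stain and make a badly impaired mutant seem moderately impaired. Your ten minutes at 300 ml/h removes that concern. Wall shear stress is about 6μQ/(wh²), where μ is viscosity, Q is flow, w is width and h is depth. For your channels that is roughly 0.8 Pa, a hundred times the growth value. All strains had the same treatment, the parent's film remained continuous, and the clumps stayed put. You have no reason to wash again or repeat the experiment.

The ordinary analysis goes as follows.

1. Use fields from comparable positions in each channel, and include empty ones so that you do not favour the clumps.
2. Segment both dye signals, applying the same rule to every strain.
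3. Divide the total stained volume by the imaged area to get biomass in µm³/µm².
4. Divide the propidium iodide-positive volume by the total to get the membrane-damaged fraction, and note any filamentous cells.
5. Average to one value per strain in each run. Calculate mutant divided by parent for each, and give the geometric mean with a confidence interval based on the four runs.
6. Do the same for the complemented strain, which should approach the parent if the mutation is responsible.

Provided complementation works and the measurements confirm that the clumps are largely membrane-intact, "reduced biofilm formation" is a fair description. Your flask cultures already argue against a general growth defect. Put both flow rates, the ten-minute duration and the channel dimensions in your methods. Very fragile growth may have been lost, but firmly attached biofilm is what you set out to compare.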